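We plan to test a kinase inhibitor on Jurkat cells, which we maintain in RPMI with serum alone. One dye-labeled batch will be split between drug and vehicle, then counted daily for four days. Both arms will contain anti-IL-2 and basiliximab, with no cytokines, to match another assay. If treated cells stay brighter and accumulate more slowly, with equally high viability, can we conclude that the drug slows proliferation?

Uneven labeling is the obvious objection, but splitting a single stained batch disposes of it.

A subtler issue is that you read the result after days of blocking a growth factor. If cells need that factor to stay alive, the final estimates come from a sparse remnant. Briefly activated human naïve T cells have this problem, and need about 30 U/mL IL-2 alongside the blockers, which supports survival without adding divisions.

That problem requires dependence on IL-2, and your Jurkat cells lack it. They are a transformed line that grows independently of this cytokine, so the antibodies remove nothing they need.

Run the experiment as written. Slower dye dilution together with slower accumulation of live cells would support your conclusion for this line at that dose.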